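Dear student,

Things we call off are often only turned down, and a responsive system can make much of the remainder. Botanists meet this when they put a hormone-making gene under a chemical switch. Without any inducer, enough expression can escape to stimulate tissue growth. Their baseline is then already raised, and the gene's benefit disappears from the comparison.

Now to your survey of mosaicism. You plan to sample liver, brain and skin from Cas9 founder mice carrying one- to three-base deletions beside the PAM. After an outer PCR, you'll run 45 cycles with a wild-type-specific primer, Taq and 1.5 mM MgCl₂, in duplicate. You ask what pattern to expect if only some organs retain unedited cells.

Your deletion alleles are the uninduced cultures, assumed silent, and exponential copying is the responsive tissue. You may see bands everywhere, and conclude that every organ harbours unedited cells. Like the botanists, you need a sample that truly lacks the thing being measured, such as a cloned mutant allele.

Taq can extend a wild-type primer on such short deletions in standard buffer. This varies among labs, as does the success of hotter annealing, so put your cloned alleles and wild type through both a temperature gradient and a 0.75–1.5 mM MgCl₂ titration. Look closely around 0.8–1.0 mM for a setting that leaves only wild type amplifying. Then dilute wild type into mutant DNA to learn your detection limit, which may be near 1%, before you score any organs.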